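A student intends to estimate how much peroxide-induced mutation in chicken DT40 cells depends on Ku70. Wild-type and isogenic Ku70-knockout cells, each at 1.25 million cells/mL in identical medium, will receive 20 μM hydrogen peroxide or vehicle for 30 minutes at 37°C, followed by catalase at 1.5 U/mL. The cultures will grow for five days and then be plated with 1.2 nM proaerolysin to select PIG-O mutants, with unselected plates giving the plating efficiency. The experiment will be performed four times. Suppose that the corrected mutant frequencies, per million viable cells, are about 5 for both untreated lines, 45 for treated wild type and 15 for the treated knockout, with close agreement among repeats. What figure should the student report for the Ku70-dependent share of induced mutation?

My first thought is that selection for loss of GPI anchors was developed in mammalian cells, where it relies on PIG-A being X-linked, so that one hit gives the phenotype. Do chicken cells offer the same thing? PIG-A is autosomal in birds, but PIG-O lies on the Z chromosome, and DT40 has a single Z. One inactivating mutation is therefore enough. Proaerolysin recognises GPI anchors on these cells too, so the method has the properties it needs.

It also relies on existing anchored proteins being lost before selection. Could a slower-growing knockout still carry enough to kill its new mutants? To explain the result, that lag would have to hide about three quarters of them. DT40 cells divide roughly every eight to twelve hours, so five days allows around ten or more doublings, as well as protein turnover. Even with some slowing after peroxide, I would expect ample dilution.

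Then I wonder about unequal killing, since Ku70 loss could change peroxide survival. But the frequencies are per viable cell at selection, corrected for plating efficiency, so having fewer survivors does not itself lower them. If some cells die because they cannot complete a mutagenic, Ku-dependent repair, their missing mutations are still Ku70-dependent, although the experiment does not establish that mechanism. Matching density and medium, and stopping the exposure with catalase, gives me no reason to suspect different doses.

So I can subtract each line's background and compare what remains. Wild type gives 45 − 5 = 40 induced mutants per million, and the knockout gives 15 − 5 = 10. The Ku70-dependent share is (40 − 10)/40, so the student should report about 75% of induced PIG-O mutant frequency among surviving cells under these conditions.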